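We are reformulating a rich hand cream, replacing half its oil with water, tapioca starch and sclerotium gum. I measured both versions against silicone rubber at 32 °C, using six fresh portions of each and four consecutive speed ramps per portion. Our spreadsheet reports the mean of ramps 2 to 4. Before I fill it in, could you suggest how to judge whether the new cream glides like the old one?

Change the spreadsheet so that it retains ramp 1. Rubbing can restructure a thickened emulsion, making each ramp a measurement of a more heavily worked cream. Your lighter formula may start with higher friction and then catch up, so ramps 2 to 4 could suggest a false match.

At each speed, average ramp 1 across a cream's six portions and calculate its standard deviation. Treat each later ramp separately, comparing creams only at matching ramp numbers. This expectation comes from food emulsions, so check whether your own gap narrows between ramps.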